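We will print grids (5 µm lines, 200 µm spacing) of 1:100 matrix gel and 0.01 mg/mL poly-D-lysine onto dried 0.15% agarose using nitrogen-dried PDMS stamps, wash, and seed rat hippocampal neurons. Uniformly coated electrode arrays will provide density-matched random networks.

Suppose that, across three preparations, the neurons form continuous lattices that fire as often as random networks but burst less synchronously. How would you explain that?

Agarose resists protein adsorption and cell attachment, while the printed matrix gel and poly-D-lysine support both attachment and outgrowth. Cell bodies therefore tend to settle at the crossings, and neurites follow the narrow lines. On a uniform coating, axons can instead travel in any direction and contact many more potential partners.

Stamping onto agarose could leave broken tracks, and disconnected islands would also burst out of step. That explanation would require visible gaps in the network, however, because neurons cannot readily grow over bare agarose. Continuous lattices in all three preparations show that transfer was good enough.

The most reasonable explanation is that the grid changes the connectivity. Each neuron has fewer routes to other cells and probably draws more of its input from near neighbours. Activity starting in one place must spread along longer paths, often through several synapses, with delay and a chance of failure at each step. Bursts consequently tend to stay local or reach different regions at different times. In random networks, widespread converging connections recruit much of the culture almost at once.

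The similar firing rates fit this account, since how often neurons fire and whether they fire together are separate properties. Local input and homeostatic adjustment of excitability can sustain firing despite weaker global coupling. With density matched and activity preserved, the result supports the interpretation that confinement to a lattice limits network-wide recruitment.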